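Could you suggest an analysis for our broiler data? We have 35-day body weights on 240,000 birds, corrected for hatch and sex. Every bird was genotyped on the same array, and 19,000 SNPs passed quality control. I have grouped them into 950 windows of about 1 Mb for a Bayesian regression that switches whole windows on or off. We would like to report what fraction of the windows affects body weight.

Most people would first give that fraction, P, a uniform prior and estimate it from all the markers, and for your birds that is the right choice.

It becomes unsafe when SNPs vastly outnumber records, as with hundreds of thousands of markers on a few thousand animals. P can then climb towards one, probably because crowded windows fit noise, and it is better estimated on a thinned panel and then fixed. You have more than twelve birds per SNP, so that extra stage is unnecessary.

1. Keep all 19,000 SNPs and give their effects one common variance. Separate variances would let a window fall silent without being excluded, leaving P near its initial value.
2. In each iteration, count the included windows, w, and sample P from Beta(1 + w, 1 + 950 − w).
3. Run chains from 0.04 and 0.4, and confirm that they mix and settle together.
4. Discard the burn-in and report the posterior mean with its credible interval.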